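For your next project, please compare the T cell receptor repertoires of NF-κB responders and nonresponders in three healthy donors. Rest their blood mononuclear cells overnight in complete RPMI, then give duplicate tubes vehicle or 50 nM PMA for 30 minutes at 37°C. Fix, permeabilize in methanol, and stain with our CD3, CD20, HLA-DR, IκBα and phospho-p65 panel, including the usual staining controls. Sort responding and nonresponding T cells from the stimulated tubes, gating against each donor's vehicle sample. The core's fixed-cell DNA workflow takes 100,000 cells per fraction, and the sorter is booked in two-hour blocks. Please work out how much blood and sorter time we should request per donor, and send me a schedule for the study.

The scarcer fraction sets the blood volume, and I expect that to be the nonresponders. PMA bypasses the receptor and activates protein kinase C directly, so at 50 nM nearly every healthy T cell should respond.

I would guess at a million mononuclear cells per mL, with 70% surviving the rest, 80% of those allocated to PMA, and half surviving methanol and washes. With 60% T cells and 70% sort recovery, that leaves about 120,000 per mL. Collecting 100,000 nonresponders then takes 17 mL if they are 5% of T cells, 42 mL at 2%, and 170 mL at 0.5%.

What would actually land in that gate worries me more. CD20 and HLA-DR help exclude B cells and monocytes, and internalized CD3 should still stain after permeabilization. But T cells that died overnight get fixed along with the rest, and could keep their CD3 and receptor DNA while showing no phospho-p65. They would yield a convincing repertoire unrelated to signalling. Requiring retained IκBα helps, though probably not enough when true nonresponders are rare. Resynthesis of IκBα should be limited at 30 minutes. Lowering the dose would fill the gate, but would change the question to one of activation threshold.

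I will use week one for an analysis-only run on 5 mL per donor, adding a methanol-compatible fixable viability dye before fixation, there and throughout. If each donor has a distinct live, IκBα-high, phospho-p65-low population of at least 2%, I will confirm 50 mL and one two-hour block per donor, enough for about 14 million events at 3,000 per second plus setup. Weeks two and three will cover the donors, each drawn on day one, stimulated and stained on day two, and sorted on day three, with sequencing and analysis in weeks four to eight. If I find only a thin tail, I will release the bookings and report that this stimulus cannot support the comparison.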